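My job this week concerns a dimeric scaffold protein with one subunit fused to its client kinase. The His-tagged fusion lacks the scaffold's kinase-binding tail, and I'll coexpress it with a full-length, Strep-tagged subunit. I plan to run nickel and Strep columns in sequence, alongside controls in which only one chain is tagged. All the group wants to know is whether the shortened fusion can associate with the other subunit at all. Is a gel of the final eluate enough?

Most people would simply look for both bands, and that is right here. I would want more if we were assigning subunit roles from rates, since a comparable deletion makes tethered MglA–MglB partly separate after purification, and ours might too. But we are asking about association at capture, which is exactly what sequential tags show. Later separation would not undo that answer. I'll run the columns and the gel, and if both chains come through while the single-tag controls are clean, I'll report that they associate.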